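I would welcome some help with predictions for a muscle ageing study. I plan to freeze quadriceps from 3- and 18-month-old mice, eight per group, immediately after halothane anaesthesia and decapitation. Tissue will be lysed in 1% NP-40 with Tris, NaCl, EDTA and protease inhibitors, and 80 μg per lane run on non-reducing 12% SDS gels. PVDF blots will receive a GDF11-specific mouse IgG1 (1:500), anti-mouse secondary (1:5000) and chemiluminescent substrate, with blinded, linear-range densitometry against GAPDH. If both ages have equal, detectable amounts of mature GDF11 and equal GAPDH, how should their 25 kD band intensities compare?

The 25 kD bands should be about equally intense, giving a GAPDH-normalised old-to-young ratio near 1.

Unperfused muscle contains mouse IgG, which your secondary can recognise and which may rise with age. On a reducing gel, its light chains would run at about 25 kD and could distort the comparison. Your gels are non-reducing, however, so those chains stay disulphide-linked to the heavy chains and run at about 150 kD. Free light chain is scarce by comparison and unlikely to shift the result. Mature GDF11 remains a disulphide-linked dimer at about 25 kD, so equal amounts measured in the linear range should give matching signals, apart from ordinary scatter between animals.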